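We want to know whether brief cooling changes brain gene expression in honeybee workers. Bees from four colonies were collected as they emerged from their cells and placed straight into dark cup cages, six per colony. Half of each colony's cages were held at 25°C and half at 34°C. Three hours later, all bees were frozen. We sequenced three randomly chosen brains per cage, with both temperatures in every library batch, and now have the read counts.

The model follows from what can make two brains differ. For any gene in a caged worker, we can write:

log expected count = library size offset + baseline + treatment + behavioral state + batch + colony + cage

Subtract the control average from the treated average. The baseline cancels, as do colony and batch when they are balanced. After normalization, and apart from noise, this leaves:

observed difference = treatment effect + state effect × difference in forager-like share

The last term matters when workers have spent about a week in cages. By then some are nurse-like and others forager-like, despite their equal ages, and chance can put more of one kind in a treatment. Such bees need to be classified by their cuticular hydrocarbons before brains are chosen.

These workers, however, were frozen three hours after emergence. None had time to become forager-like, so the share is zero in both groups and the term vanishes. Random selection was right, and the ordinary analysis applies.

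1. Check library quality, remove genes with too few reads to test, and normalize for library size.
2. Inspect a principal component plot for failed or mislabeled samples.
3. Fit expression ~ temperature + batch, with cage nested in colony as random effects, using a mixed model suited to RNA sequencing data. The cage term matters most, because temperature was assigned to whole cages. Each temperature has twelve replicate cages, and treating its thirty-six brains as independent would overstate the precision.
4. Test the temperature coefficient for each gene, and apply the Benjamini–Hochberg correction.
5. Report log fold changes with confidence intervals and adjusted p-values.

Read the resulting differences as the response of newly emerged workers to three hours of cooling. No hydrocarbon profiling is needed.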